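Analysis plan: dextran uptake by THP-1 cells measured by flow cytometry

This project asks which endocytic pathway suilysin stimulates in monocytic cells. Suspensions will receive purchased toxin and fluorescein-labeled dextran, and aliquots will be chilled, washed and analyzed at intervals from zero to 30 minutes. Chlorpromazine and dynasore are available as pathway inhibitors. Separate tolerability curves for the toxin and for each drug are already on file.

The usual approach takes one tolerated dose of each reagent and reads unchanged uptake as pathway independence. Its flaw is that the mixture may injure cells even when its components do not. Leakage or repair could then sustain the dextran signal despite a blocked pathway. Support for such an interaction is sparse and comes from chlorpromazine with pneumolysin in glia, so its presence here will be tested.

**Tube layout.** A twofold toxin series will extend well below the sublytic limit in THP-1 cells. For each drug, every level will include vehicle, drug, toxin and mixture tubes processed together.

**Damage measurement.** At each sampling time, a portion from every tube will receive propidium iodide immediately. Permeabilization will equal positive cells divided by all cells, calculated before any live-cell gate. Gating first would discard the very evidence we need. Cell counts will also be tracked, because fully lysed cells disappear into debris.

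**Dose acceptance.** Pathway analysis will require measurable stimulation, permeabilization below approximately 5%, and no excess damage in the mixture. Sensitization will prompt a lower toxin dose and comparison at matched cytotoxicity. A drug with no acceptable dose will be replaced.

**Calculation.** With F as median fluorescence and F(0) taken from the time-zero aliquot, R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. Drug-only tubes will serve as the reference for mixtures. Areas under R(t) will be compared within each run.

**Confirmation.** Transferrin uptake will verify drug activity. Potassium depletion will provide a further perturbation, subject to the same acceptance rules.

**Reporting.** Loss of inhibition confined to damaging doses will support no pathway assignment. Independence will require several validated perturbations to fail across doses in intact cells. A negative result without added damage will not be attributed to sensitization. Assignments will apply to dextran only.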